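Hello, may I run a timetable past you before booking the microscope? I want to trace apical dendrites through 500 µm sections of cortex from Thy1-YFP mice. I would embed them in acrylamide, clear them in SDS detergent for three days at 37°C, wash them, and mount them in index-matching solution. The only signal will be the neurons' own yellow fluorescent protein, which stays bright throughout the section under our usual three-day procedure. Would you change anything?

I would keep that timetable.

The time to question a third day is when antibodies must get into the section afterward. In acrylamide-embedded 500 µm mouse cortex, 18-hour antibody stains for the neuronal marker NeuN and the vessel marker Glut1 reach less deeply after three days in SDS at 37°C than after two. Experience varies from lab to lab, so people doing those stains should compare brightness and staining depth across clearing times in their own tissue.

Your neurons made their label while the animal was alive. It is already in the middle of the section, and nothing has to diffuse in or bind to a target for you to see it. Your procedure also preserves its fluorescence. An antibody staining problem therefore has no way to affect these images, and you need no extra comparison.

Embed as usual, clear for three days, wash out the detergent, and let the sections equilibrate in the mounting solution away from light. Book the microscope and trace your dendrites as planned.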